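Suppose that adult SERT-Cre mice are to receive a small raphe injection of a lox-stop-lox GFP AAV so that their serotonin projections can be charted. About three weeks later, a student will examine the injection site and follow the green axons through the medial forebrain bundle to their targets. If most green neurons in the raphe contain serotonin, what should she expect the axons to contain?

Cre-dependent AAVs can express without Cre, so mostly specific cell bodies do not establish the identity of every labeled axon.

**1. Will all the green axons stain as serotonergic?**

Most will, but with small injections of CAG-driven vectors, expect roughly 1–10% in the medial forebrain bundle to lack staining. Leak into long-range neurons probably contributes, although some may be serotonin axons that stain too weakly. Counting everything green can therefore overstate the projection.

**2. Should she expect the same percentage in each target?**

She cannot assume so. The range describes the bundle under particular injection conditions. A small minority of fibers in a tract could supply much of the label in one terminal field.

**3. How does she decide which targets belong on her chart?**

She co-stains each field for GFP and either the serotonin transporter (SERT) or serotonin. In confocal stacks, she requires the marker to follow each green fiber through successive planes, and checks that nearby serotonin axons stain at that depth. She lists GFP-only fibers as unconfirmed and charts only fields whose green axons are confirmed.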